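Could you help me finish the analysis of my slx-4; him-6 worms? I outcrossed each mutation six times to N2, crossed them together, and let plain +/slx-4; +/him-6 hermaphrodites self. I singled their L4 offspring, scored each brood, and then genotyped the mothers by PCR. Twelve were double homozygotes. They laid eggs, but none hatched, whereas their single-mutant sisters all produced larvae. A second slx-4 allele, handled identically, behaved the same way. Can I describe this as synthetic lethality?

A hasty report would say that double homozygotes cannot live, although your twelve mothers reached adulthood. What you measured is the death of their progeny, so word the claim that way.

A zero needs confirmation by another route when all the mothers come from one balanced stock, because a parental balancer can affect apparent viability after it has segregated away. That concern arises with mus-81; him-6 and slx-1; him-6 derived through nT1. Your mothers came from unbalanced heterozygotes, so it does not apply, and you can proceed normally.

1. For each mother, divide hatched eggs by eggs laid, allowing enough time for late hatching.
2. Multiply the mean viabilities of the two single mutants to obtain the expectation under independence.
3. Present that expectation beside the observed zero, giving the numbers of mothers and eggs for each allele.
4. Describe the cross and the genotyping in your methods.

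With fertile single mutants and agreement between alleles, you can report synthetic lethality among the progeny. There is no need to rebuild the strain.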